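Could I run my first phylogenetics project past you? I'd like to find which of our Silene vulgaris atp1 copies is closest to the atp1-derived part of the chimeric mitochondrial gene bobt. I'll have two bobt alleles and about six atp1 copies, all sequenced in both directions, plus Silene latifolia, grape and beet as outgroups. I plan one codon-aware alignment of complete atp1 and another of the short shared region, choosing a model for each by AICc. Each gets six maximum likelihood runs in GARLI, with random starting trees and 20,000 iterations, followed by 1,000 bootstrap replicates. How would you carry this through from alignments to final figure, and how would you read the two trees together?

Let's begin with what each alignment can tell us. Complete atp1 shows how the copies relate to one another and to the outgroups. The short alignment adds both bobt alleles, trimmed to their atp1-derived stretch, and addresses our actual question. We check variable bases against the chromatograms, align in frame, and cut the short alignment from the same columns as the long one.

The main limit is information. As a rough illustration, 200 bases at 2% divergence give only four differences, so some copies may be indistinguishable. Bootstrapping cannot add signal, but it will expose the uncertainty, and a table of variable sites will show what supports each grouping.

We should also consider gene conversion, which can give different stretches of atp1 different histories. With so few variable sites, one converted tract could change bobt's nearest neighbour. That would still identify the closest sequence, but it would not identify the original donor. We can look along the alignment for runs of sites that switch allegiance.

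Search effort is a small concern with only about eleven sequences. If the six runs reach essentially the same likelihood, the search is adequate, and otherwise we extend it.

So we can proceed as planned. We fit each AICc model, keep the best tree, and map the 1,000 bootstraps onto it, for example with SumTrees. We root on grape and draw two panels with matching colours, scale bars and bobt highlighted, collapsing branches below 50% and putting the site table underneath. We read bobt's placement from the short tree, treating roughly 70% as moderate support, and use the full tree as context. Weakly supported disagreement means limited resolution, while strongly supported conflict suggests recombination. If several copies tie, we report them as equally close.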